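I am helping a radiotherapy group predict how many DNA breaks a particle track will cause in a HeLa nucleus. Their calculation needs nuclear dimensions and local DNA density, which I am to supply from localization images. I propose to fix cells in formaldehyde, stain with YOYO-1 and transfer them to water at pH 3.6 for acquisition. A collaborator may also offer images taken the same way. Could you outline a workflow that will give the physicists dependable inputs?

Replace the transfer into acidic water, because it would bias both inputs. Fixed nuclei lose some 40% of their volume within ten minutes of that treatment. Your physicists would model tracks crossing a target that is too small and too tightly packed. Acidifying over several hours causes much less distortion, so work as follows.

1. Before fixation, give a set of cells 10 µM EdU for 12 minutes. After fixation, attach a dye spectrally separate from YOYO-1. These cells will check your absolute dimensions.
2. Permeabilize all samples, digest with RNase, apply 12 nM YOYO-1 for 45–60 minutes and wash. Take 3D confocal stacks of the EdU cells in plain PBS, saving their positions.
3. Seal everything in PBS freshly supplemented with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Stored buffer will already be acidic, and pyranose oxidase will give neither acid nor flashes.
4. Hold for three to five hours. A parallel preparation should drop under pH 4 at about three hours and level off near 3.7 by five.
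5. Reimage the same EdU nuclei, comparing volume and nearest-neighbor focus spacing. Expect to find about a tenth fewer foci. That pushes spacing upward and can disguise contraction, so don't read a slight increase as swelling.
6. Acquire at 1–2 kW/cm² near 490 nm when flashes separate, generally at about a fifth of the initial brightness. You should get denser localizations than in acidified water, which may be due to the enzyme consuming oxygen.

Tell the physicists that this check covers confocal scales and that finer distortion remains possible.

To use your collaborator's images, measure the shrinkage in their own solution. Dividing volumes by 0.6 is a first thing to try for acidified water, but it is unvalidated and may not restore local structure. Base the break predictions on new, slowly acidified samples.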